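One part of activating vector to several thousand parts of fluorescent vector is enough to light up scattered neurons in a mouse's hippocampus. Purkinje cells in the cerebellum call for nearer one in thirty, probably because their switch is harder to trip.

Bacterial geneticists meet something similar. Bacillus stripped of its normal way of using ammonium may produce no rescuing mutants until the agar is enriched, probably because the backup pathway is hungrier. Both standard recipes hide a real capacity by supplying too little.

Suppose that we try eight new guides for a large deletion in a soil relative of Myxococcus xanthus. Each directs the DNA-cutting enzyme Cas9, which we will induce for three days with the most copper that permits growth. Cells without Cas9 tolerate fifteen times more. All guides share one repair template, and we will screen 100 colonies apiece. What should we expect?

Once again, unequal performers get one ration, and those needing more are likely to show nothing. Strong guides should behave like hippocampal neurons, while weak ones, probably starved of Cas9, may stay hidden like the backup pathway. We should suspect that a tidy split into working and dead guides would exaggerate the failures.

Here, however, a lasting increase would halt growth. The way round comes from M. xanthus itself, which survives several times the growth-stopping dose for about a generation. Limited evidence suggests that this can draw deletions from apparently dead guides.

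In the relative, test a few one-generation pulses around five times the arresting concentration, staying below what Cas9-free cells tolerate. Let the cells recover on inducer-free plates, and compare survival and confirmed deletions with uninduced and mildly induced cultures before discarding any guide.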